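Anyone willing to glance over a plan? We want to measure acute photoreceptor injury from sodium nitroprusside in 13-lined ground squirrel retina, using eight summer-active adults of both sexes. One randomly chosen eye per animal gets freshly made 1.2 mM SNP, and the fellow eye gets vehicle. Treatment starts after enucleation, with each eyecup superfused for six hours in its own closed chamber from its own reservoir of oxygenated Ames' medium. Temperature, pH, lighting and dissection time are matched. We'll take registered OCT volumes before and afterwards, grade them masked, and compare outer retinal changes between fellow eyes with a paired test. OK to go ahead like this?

The first thing I consider with a fellow-eye control is whether treatment can reach it. In a living animal, circulating drug or a systemic response could affect the other retina. Here exposure begins after enucleation, and each eyecup has its own closed chamber and reservoir, so there is no shared blood supply, medium or chamber headspace to carry nitroprusside or nitric oxide across. The vehicle eye is a real control.

Isolated retina can swell and lose optical definition over six hours, and a cone-rich retina is metabolically demanding. But superfusion with oxygenated Ames' medium is suited to this duration, and temperature, pH and dissection time are matched. Baseline volumes account for initial differences, while the fellow eye measures the deterioration due to incubation itself. Registration and masked grading deal with sampling different locations and with seeing what one expects.

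Nitroprusside is light-sensitive, so solution age and illumination could alter the exposure. Fresh preparation and matched lighting cover that. It can also release cyanide and iron, which would matter if the claim were injury from nitric oxide specifically. The stated aim is injury from SNP, so those products are part of the treatment. At 1.2 mM it adds only a few milliosmoles per litre, too little to make osmotic damage a persuasive alternative.

Six hours may be too short for outright cell loss, but the target is acute injury, and swelling, altered reflectivity and disruption of the outer bands are changes OCT can register. Continuous millimolar exposure makes such changes plausible, though their size is what the experiment has to establish. Using summer-active animals avoids the photoreceptor remodelling of hibernation. Pairing removes much of the variation due to sex and individual, and eight pairs are reasonable for detecting a substantial, consistent effect, with the animal correctly serving as the unit of analysis.

I find nothing here that calls for another control or a preliminary run. Go ahead as planned.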